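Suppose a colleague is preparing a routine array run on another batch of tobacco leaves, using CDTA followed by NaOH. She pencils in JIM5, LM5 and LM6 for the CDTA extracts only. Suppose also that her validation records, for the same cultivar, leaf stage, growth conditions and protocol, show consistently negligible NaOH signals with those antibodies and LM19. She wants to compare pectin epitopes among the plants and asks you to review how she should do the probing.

Her allocation is sound. Probing CDTA alone causes trouble when substantial pectin signal lies in the alkali extract, as it can in spikemoss and does for galactan and arabinan in Brachypodium. That is why unfamiliar material needs a pilot on both extracts.

Her records already answer the question for this species, tissue and protocol. They also cover LM19, so there is no sign of unesterified homogalacturonan in the alkali extract being overlooked by JIM5. Repeating those incubations would spend antibody on a fraction known to contribute almost nothing.

She should extract equal masses of alcohol-insoluble residue and print the CDTA extracts as replicate dilution series. After blocking, she should incubate a separate array with each primary antibody, wash, and develop with her usual secondary antibody, including a control without primary. She can then compare plants using background-corrected, unsaturated spots, reporting the values as CDTA-extractable epitopes.

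The run should proceed with the three pectin antibodies on CDTA alone.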